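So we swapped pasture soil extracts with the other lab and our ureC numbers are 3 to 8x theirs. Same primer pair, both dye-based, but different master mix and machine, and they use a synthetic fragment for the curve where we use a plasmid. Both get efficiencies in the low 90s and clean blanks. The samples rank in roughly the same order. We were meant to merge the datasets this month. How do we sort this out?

The standards are my best bet, since good efficiency says nothing about whether the assigned copy numbers are right. If your plasmid is uncut, supercoiling can delay its amplification and inflate your sample counts severalfold, which fits your direction. Next comes a wrong stock concentration or calculation, then the mixes amplifying diverse soil templates differently.

First compare spreadsheets, checking that your plasmid length includes the vector and that dilution factors and units match. Then linearise the plasmid outside the insert, purify it, and measure both standards on one fluorometer. Have each lab run cut plasmid, uncut plasmid, the fragment and six shared extracts, neat and diluted tenfold.

If the gap closes against a common standard, it's calibration, and you can recalculate the existing data. If it closes on dilution, it's inhibition, so dilute or add BSA. If it persists, compare melt curves and gels for extra products. Should those look clean, deep-sequence a few products from each lab and compare the fraction of reads that are ureC, since the dye also counts unrelated products of the same length. Then adopt one mix and programme, favouring the more specific. A calibration error should be roughly constant, so your three to eightfold spread may include a second effect.

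Hold off pooling the raw numbers. If time runs out, run about twenty shared extracts spanning the range and fit a conversion on the log scale, or include lab as a model term, provided lab isn't confounded with treatment.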